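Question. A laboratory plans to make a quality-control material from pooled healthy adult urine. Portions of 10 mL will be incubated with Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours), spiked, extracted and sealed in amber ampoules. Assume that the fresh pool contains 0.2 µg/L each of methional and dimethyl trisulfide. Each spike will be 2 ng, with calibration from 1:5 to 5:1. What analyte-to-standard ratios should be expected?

Model answer. The concentrations supplied describe the raw material, whereas the measurement is made on a processed one. Carrying a value across such a step is tempting when the analyte lacks the group that the process targets. However, the process acts on everything present, and unidentified constituents may yield more analyte.

Simple arithmetic gives 2 ng of each odorant, hence 1:1, and neither has an obvious conjugation site to suggest otherwise. Empirically, though, methional rises about elevenfold and dimethyl trisulfide about sixteenfold. These factors cannot be derived, since the precursors are unknown. Expect ratios of roughly 11:1 and 16:1. Both exceed the calibration, so the control's assigned values would be extrapolations, and later batches would be judged against unreliable targets.

This enzyme treatment can raise even apparently unconjugatable odorants by an order of magnitude, and spikes must be calculated from measured ratios. Prepare a mixture for treated urine that delivers about 22 ng of labeled methional and 32 ng of labeled dimethyl trisulfide per portion, and add it after incubation. The factors are only starting estimates, so test this pool and adjust toward 1:1 before filling the ampoules. State on the label that the assigned values include material released or formed by treatment.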